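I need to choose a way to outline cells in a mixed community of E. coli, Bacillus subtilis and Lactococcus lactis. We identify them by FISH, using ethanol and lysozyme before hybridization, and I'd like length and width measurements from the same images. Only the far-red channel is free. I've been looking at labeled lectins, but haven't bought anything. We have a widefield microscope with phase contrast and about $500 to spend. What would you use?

I would use the phase contrast you already have. It outlines all three species, costs nothing and needs no fluorescence channel. Lectins are a poor fit because binding differs between species, and lysozyme digests the peptidoglycan that wheat germ agglutinin, the usual choice, recognizes.

1. Use the mildest lysozyme treatment that gives good FISH signal. Start around 1 mg/mL and compare 5, 10 and 20 minutes, since B. subtilis tends to lose its shape before L. lactis is fully permeable.
2. Hybridize in suspension if you can, then mount on a 1% agarose pad, because drying distorts cells. Keep the mount aqueous, as high-index antifade media wash out phase contrast.
3. Take phase and FISH images of each field with a 100× oil phase objective, at about 60 to 100 nm per pixel, calibrated with a stage micrometer.
4. Segment the phase images with Omnipose or MicrobeJ, both free, and assign species from the FISH signal inside each outline. Check by eye that Bacillus and Lactococcus chains are split correctly.
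5. Measure a few hundred cells per species in each of three independent cultures, keeping the settings constant.

Before the real experiment, measure each pure culture live and after the complete FISH procedure. Ethanol shrinks cells, and the amount can differ by species, so this tells you how far your dimensions are from the live ones. If E. coli holds up poorly, try a brief formaldehyde fixation first, then recheck the Gram-positive FISH signals.

I would only spend the money if debris or an opaque support makes phase contrast unusable. In that case, buy a far-red NHS ester such as sulfo-Cy5, which labels amines in all three species and should fit your budget. Start at 10 µg/mL for 30 minutes on washed cells in bicarbonate buffer at pH 8.3, before any Tris or lysozyme. A Cy5-labeled EUB338 probe is easier if approximate sizes will do, though its signal follows ribosome content and can underestimate the cell boundary.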